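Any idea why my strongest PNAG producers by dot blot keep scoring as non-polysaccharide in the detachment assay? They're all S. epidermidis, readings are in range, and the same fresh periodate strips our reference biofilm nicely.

My best bet is a false negative from periodate, which can leave PNAG-dependent S. epidermidis biofilms intact even while it strips your reference. The likely reason is that it opens the sugar rings without cutting the backbone. This varies between strains and labs, and doesn't happen everywhere, so check it on your isolates.

The quickest way is dispersin B, which specifically cleaves PNAG. Run two or three problem isolates at about 40 µg/ml for 1 to 2 hours at 37°C, alongside periodate wells, your reference, an ica-negative biofilm former and matched buffer controls. If it strips them, they are PNAG-dependent and periodate was giving a false negative.

There are two other explanations worth considering:

- Proteins such as Aap or Embp, or extracellular DNA, hold the biofilm together after the PNAG is damaged. Try proteinase K or DNase I, each at 100 µg/ml, alone and after PNAG digestion, rinsing between treatments. Score the matrix as mixed if dispersin B and another enzyme each work alone, or if removal needs both.
- Oxidised material stays behind and still takes up crystal violet, masking the loss of cells. Inspect the wells under a microscope before staining.

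If protease alone removes them and dispersin B does nothing, they may make plenty of PNAG while relying on protein for attachment. In that case, check that the ica-negative strain is blank on your blot, and blot material from the same plates and medium as the detachment assay, since expression varies with growth conditions.

If you can't get dispersin B, try younger, thinner growth at 6 to 8 hours alongside your usual 24, and compare 10 and 40 mM periodate for 2 hours at 37°C and overnight at 4°C, in the dark. Report any remaining isolates as PNAG-positive and periodate-resistant, with PNAG dependence undetermined, because resistance doesn't establish a non-polysaccharide matrix even when protease removes the biofilm.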